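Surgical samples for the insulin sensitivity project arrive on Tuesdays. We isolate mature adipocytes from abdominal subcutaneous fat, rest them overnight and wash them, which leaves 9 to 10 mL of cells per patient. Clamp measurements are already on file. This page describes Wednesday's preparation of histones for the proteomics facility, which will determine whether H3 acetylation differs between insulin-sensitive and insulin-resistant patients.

1. **Put whole cells straight into acid.** Drain them, add 0.33 M H₂SO₄ and immediately apply five Dounce strokes. The customary nuclear isolation can leave you with only a third to half as much protein, and cells this full of fat give a histone-rich extract without it. One packed-cell volume of acid is a provisional starting point.
2. **Remove the oil after 10 minutes at 250 × g.** It floats, so earlier defatting is unnecessary.
3. **Transfer everything beneath it to a fresh tube.** Resuspend the sediment in the liquid, since discarding either risks losing histones.
4. **Rotate gently for 2 hours at 4°C.** Histones dissolve while most nonbasic proteins precipitate.
5. **Centrifuge for 60 minutes at 100,000 × g and 4°C.** This clears insoluble material. Precipitate the supernatant with 25% trichloroacetic acid, expecting roughly 100 µg of protein, about two thirds of it histone by staining.
6. **Verify recovery.** Support for this procedure comes from a single laboratory. Blot H3 and H2B in starting cells and extract at equal cell equivalents, and use split samples to choose the acid volume.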